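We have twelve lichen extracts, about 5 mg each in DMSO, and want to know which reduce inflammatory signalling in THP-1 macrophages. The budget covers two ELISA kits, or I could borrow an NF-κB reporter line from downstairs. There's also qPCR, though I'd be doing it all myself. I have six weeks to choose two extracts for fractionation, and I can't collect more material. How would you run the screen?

I'd screen by TNF-α ELISA, using one kit to rank the extracts and the other to confirm. It measures a real macrophage output and catches effects that an NF-κB reporter would miss.

Set aside about 4 mg of each extract for fractionation, and aliquot the rest. Differentiate 50,000 cells per well with 25 to 50 nM PMA for 48 hours, then rest them for a day. Pretreat for an hour and add 100 ng/mL LPS for four to six hours, matching DMSO at 0.2% or less.

Spend the first two weeks testing viability at 3, 10 and 30 µg/mL, because lichen compounds such as usnic acid can be toxic enough to mimic inhibition. Then screen two nontoxic doses in duplicate, with unstimulated, LPS plus vehicle and 1 µM dexamethasone controls. Use a spare strip first to find the supernatant dilution, and freeze the leftovers.

In weeks four and five, retest the best four at three doses in two independent experiments. Spike a TNF standard with each to exclude assay interference. Choose the two with reproducible, dose-dependent inhibition at above 85% viability, favouring different TLC profiles so you don't isolate the same compound twice.

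Borrow the reporter for tracking fractions, or as the primary screen if it is THP-1 based and already running well. I'd skip qPCR for now.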